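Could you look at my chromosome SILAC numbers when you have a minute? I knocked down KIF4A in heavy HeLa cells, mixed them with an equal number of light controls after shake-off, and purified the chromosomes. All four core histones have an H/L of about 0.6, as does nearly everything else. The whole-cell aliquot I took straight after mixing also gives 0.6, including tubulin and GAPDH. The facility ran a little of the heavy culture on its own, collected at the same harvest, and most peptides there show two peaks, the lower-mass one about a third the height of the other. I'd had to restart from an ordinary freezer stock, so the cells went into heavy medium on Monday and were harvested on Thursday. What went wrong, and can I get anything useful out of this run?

Your heavy cells were incompletely labeled. A light peak one third the height of the heavy peak means about 75% incorporation, which is reasonable for the two or three doublings between Monday and Thursday. The unlabeled quarter counts toward the control, so an equal mix gives 0.75 divided by 1.25, or exactly 0.6. That explains the histones and the whole-cell aliquot without any fault in mixing or purification.

You can still use the run as a preliminary screen. For an unnormalized H/L ratio R, the corrected knockdown/control ratio is R/(0.75 - 0.25R). Thus 0.6 becomes 1, 0.33 becomes about 0.5, and 1.0 becomes 2. Apply that first, then center on the core histones, because normalization alone leaves real changes compressed. The correction becomes unreliable as R approaches its ceiling of 3. Incorporation also varies with protein turnover, so use protein-specific values from the heavy-only run where available.

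Look at KIF4A first, which should fall well below 0.6, and then the condensin I subunits, which you would expect to drop on chromosomes. Compare candidates with the whole-cell aliquot to separate altered chromosome binding from altered abundance, and favor those with several agreeing peptides.

For the repeat, grow the cells for at least six doublings, about seven to ten days, in heavy medium with dialyzed serum before transfecting. Have the facility confirm over 95% incorporation and check for arginine-to-proline conversion, adding about 200 mg/L proline if needed. If incorporation stalls, look for light amino acids from ordinary serum or the base medium. Opti-MEM contains them too, so make transfection complexes in serum-free SILAC medium. Aim for three replicates including a label swap, and freeze several vials of fully labeled cells so that the next restart is quick.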